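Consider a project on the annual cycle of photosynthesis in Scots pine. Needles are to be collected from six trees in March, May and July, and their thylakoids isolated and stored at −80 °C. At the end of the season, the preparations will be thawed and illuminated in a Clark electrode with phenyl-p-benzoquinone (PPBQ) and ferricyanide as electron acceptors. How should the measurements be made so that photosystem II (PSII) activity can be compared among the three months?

Remove the oxygen from every sample before illuminating it. Freeze-thawed conifer thylakoids can consume oxygen in the light even with PSII acceptors present, and the electrode reports only production minus consumption. In air-saturated buffer, a summer trace can rise and then turn downward, while an early-spring trace can go negative, so that working PSII looks dead.

Subtracting a dark baseline does not help, because this uptake is driven by light. It is also stronger in early spring, so it distorts the very comparison being made. Flavodiiron proteins at photosystem I may be responsible, although Mehler chemistry is also possible. The benefit of purging is established for Scots pine regardless of the cause, and the procedure takes only minutes.

1. Fill the chamber with 500 µL of thylakoid storage buffer containing 250 µM PPBQ and 500 µM ferricyanide, and hold it at 10–12 °C.
2. Bubble nitrogen through the buffer until the oxygen signal reaches zero.
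3. Add thylakoids containing 50 µg of chlorophyll. They bring oxygen with them, and a workable way to remove it is to continue bubbling for 8–10 seconds, until the signal is back at zero.
4. Stop the gas and seal the chamber.
5. Illuminate for 60 seconds at 800 µmol photons m⁻² s⁻¹.
6. Record the oxygen gained as a net yield, since newly evolved oxygen could feed uptake again.
7. If a rate is needed, check whether the trace bends. The first thing to try is the slope of an early linear stretch, corrected for drift.

After purging, summer traces reach a late plateau instead of turning downward, and early-spring samples show slow net evolution. Purge the March, May and July preparations identically, including any that look healthy in air, and base the seasonal comparison on those net values.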